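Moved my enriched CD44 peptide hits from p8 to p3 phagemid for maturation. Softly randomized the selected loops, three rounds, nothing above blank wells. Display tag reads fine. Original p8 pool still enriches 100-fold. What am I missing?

You're most likely missing avidity. On p8, many peptide copies bind together, so even affinities of tens to hundreds of micromolar can enrich well. A p3 phagemid gives you at most about one copy, and the same peptides wash off. Soft randomization makes most variants worse still, so rare improvements can be lost in round one. The tag confirms display, but says nothing about binding.

Two other causes are worth considering. The new linker or an N-terminal tag may disturb the peptide, particularly if it needs a free amino terminus, in which case restore the original flanks and move the tag downstream. Alternatively, the clones you chose may not drive the pool's enrichment, or the pool may recognize a fusion partner or capture reagent, which would call for new parents or counterselection.

The quickest test is to compare each unmutated parent on p8 and p3 at matched titers against CD44, a control protein with the same tag, and blank wells. Also rescue the p3 constructs with Hyperphage to make them multivalent (this needs a full-length p3 fusion). If that restores binding, valency is the problem. Binding only on p8 means either context matters or five copies aren't enough. If a parent is negative even on p8, check for CD44-dependent recovery before dropping it, since ELISA can miss weak binders. Sequence the p8 rounds too, as a dominant clone that enriched early and passes this check is worth trying as another parent.

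Assuming it's valency, mature on p8, where you know selection works. Hold the selected loops fixed and seek new contacts by fully randomizing any untouched loops in separate libraries, or adding four to six random flanking residues. Then test about ten improved clones on p3, since even low micromolar binders can be undetectable there. Build your soft-randomized p3 libraries from those above twice background. If none passes, stay on p8 or switch parents.

If Hyperphage restored binding, you can also restart from the unselected maturation library, using Hyperphage for the first two rounds before switching to ordinary helper. Use densely loaded CD44 beads, bind for two hours to overnight at 4 °C, and give just three or four quick, cold washes initially. Follow target versus blank titers, and tighten conditions only once you see about tenfold enrichment. Sequence 20 or so unselected clones first to confirm that any cysteines are intact and roughly half the randomized residues remain parental.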